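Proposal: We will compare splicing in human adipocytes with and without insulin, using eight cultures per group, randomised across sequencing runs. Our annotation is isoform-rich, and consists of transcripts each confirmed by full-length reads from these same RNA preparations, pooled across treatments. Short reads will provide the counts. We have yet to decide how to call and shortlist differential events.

Review: Run-to-run variation is the familiar worry, but randomisation addresses it.

A large catalogue of candidates raises another, since entries absent from the material can still test as changed, probably by borrowing reads from overlapping ones. Because rMATS makes its templates from the annotation, unexpressed isoforms can add real events together with nonexistent ones that a strict P cutoff doesn't fully remove. Both paths then need separate verification.

That requires listed isoforms which the samples lack. Every transcript here has been seen whole in the very RNA being compared, so annotated paths already have that evidence, including any used under only one treatment.

I recommend an ordinary rMATS analysis of the annotated events. Supply this annotation, compare the two groups, and shortlist by the usual false discovery rate, coverage and inclusion difference. There is no need for a second annotation or a further audit of the paths.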